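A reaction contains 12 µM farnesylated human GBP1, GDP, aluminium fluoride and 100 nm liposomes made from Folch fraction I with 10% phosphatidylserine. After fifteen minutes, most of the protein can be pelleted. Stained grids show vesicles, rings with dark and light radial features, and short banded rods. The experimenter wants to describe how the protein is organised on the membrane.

Activation exposes farnesyl groups, which shelter either in bilayers or inside GBP1 polymers. Both products sediment, so pellet = coat + free polymer. Folch favours the second term, even with added phosphatidylserine or PI(4,5)P2, making these rings and rods probably free discs and stacks. Isolating the first term requires a proximity signal, so measure protein-to-lipid FRET before and after activation. Increasing it requires brain polar extract or Folch with 25% cholesterol. Since findings differ between laboratories, compare these lipids yourself, accepting a coat only where FRET rises and vesicles acquire a fringe.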